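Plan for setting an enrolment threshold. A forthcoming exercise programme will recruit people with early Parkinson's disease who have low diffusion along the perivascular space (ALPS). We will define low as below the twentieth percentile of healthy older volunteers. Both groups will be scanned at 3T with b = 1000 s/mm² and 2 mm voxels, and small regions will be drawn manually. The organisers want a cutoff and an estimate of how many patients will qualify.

The usual approach would take the percentile from regions drawn on colour fractional anisotropy (FA) maps, but that conceals how much the cutoff depends on placement. In both populations, avoiding voxels with strongly unequal radial diffusion lowers ALPS by around 0.1 while FA stays similar. Patients near the threshold could change sides.

We will therefore prepare a masked copy of each map, excluding voxels where λ2/λ3 (middle over smallest eigenvalue) is above 1.8. On each version, a blinded reader will set 2 × 2 voxel regions in both hemispheres' projection and association tracts beside the lateral ventricle body, then compute (Dxx,proj + Dxx,assoc) / (Dyy,proj + Dzz,assoc).

If ordinary regions contain almost no excluded voxels in either group, one ordinary cutoff will suffice. Otherwise we will derive a cutoff for each placement and judge patients only against the matching one. Masking has not been shown to be more accurate, so it will govern enrolment only if multi-fibre fits of a few scans find left–right fibres concentrated in the excluded voxels. Without that finding, we will enrol on the ordinary cutoff and report the masked cutoff, eligible count and reclassified patients as a sensitivity analysis.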